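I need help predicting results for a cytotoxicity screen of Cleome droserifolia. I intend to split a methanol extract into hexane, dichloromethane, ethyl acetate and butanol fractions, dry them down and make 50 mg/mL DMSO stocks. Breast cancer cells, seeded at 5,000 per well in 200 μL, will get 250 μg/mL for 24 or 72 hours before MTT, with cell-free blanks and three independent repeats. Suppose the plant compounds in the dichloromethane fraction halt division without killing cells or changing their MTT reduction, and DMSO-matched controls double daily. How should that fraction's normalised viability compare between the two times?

Normalised MTT viability compares the signal from treated cells with that from a growing control. If arrest is prompt and 5,000 cells are present at dosing, treated wells stay at 5,000 while controls reach 10,000 at 24 hours and 40,000 at 72 hours. The expected ratios are one half and one eighth.

Residual dichloromethane could add killing that would be blamed on the plant compounds. However, each well receives only 50 μg of fraction. Even if 1% of the dried material were solvent, the medium would contain 2.5 μg/mL, or roughly 30 μM, whereas acute toxicity generally needs millimolar concentrations. Dichloromethane also boils at about 40 °C and would escape readily from a warm plate, so it is an implausible contributor after proper drying. The 200-fold dilution leaves 0.5% DMSO, which is matched in controls that are growing normally.

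The control signal could also approach its ceiling. Forty thousand cells on roughly 0.32 cm² is near confluence for many breast cancer lines, and an overnight attachment period could raise that number towards 80,000. Daily doubling is given, but formazan production may not remain proportional to cell number. If the late control read 30% low, the ratio would rise from 12.5% to about 18%. Erasing the difference between the times would require a fourfold underestimate, which is unlikely, and a cell dilution series would show the linear range.

The fraction should therefore give markedly lower normalised viability at 72 hours, roughly 12–13% against 50% at 24 hours, with the later value somewhat higher if the control signal flattens. The decline comes entirely from control growth and would not demonstrate progressive killing. An MTT plate read at dosing would make this clear, because the blank-corrected signal in treated wells should stay near its starting value.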